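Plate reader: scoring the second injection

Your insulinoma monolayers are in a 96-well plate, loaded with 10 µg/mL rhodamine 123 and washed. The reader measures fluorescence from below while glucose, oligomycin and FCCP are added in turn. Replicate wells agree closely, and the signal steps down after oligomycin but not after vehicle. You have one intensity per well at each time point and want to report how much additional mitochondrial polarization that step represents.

Each reading pools light from all the mitochondria and cytosol in the detector's view. Hyperpolarization moves dye from the cytosol into mitochondria, where it is quenched, so the total falls. Yet the total also falls if the mitochondria simply become less bright, which oligomycin can cause. Their share of the cellular light is at least ten times the cytosol's, so a one-twentieth loss can look like cytosolic dye being halved.

**Existing plates.** Leave the oligomycin step uninterpreted. A well total cannot distinguish these causes, and vehicle subtraction, tight replicates and scaling to FCCP will not help.

**Remedy.** Repeat the treatment on a microscope, where nuclei provide a view of cytosolic dye alone.

1. Seed cells on glass, load at the same concentration for 30 minutes at 37°C, and wash.
2. Use optics that resolve mitochondria, such as a 60×, NA 1.4 objective at about 0.2 µm per pixel. Capture baseline, glucose, oligomycin and then 1 µM FCCP.
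3. Make a spatially high-pass filtered copy of the stack that shows mitochondria without diffuse fluorescence.
4. Take its maximum across all time points, and select nuclear patches untouched by mitochondria.
5. Calculate F/F₀ for those patches from the background-corrected, unfiltered stack, where F₀ is the baseline mean. Make sure that FCCP increases it.
6. Overlay the nuclear, filtered mitochondrial and whole-cell curves.

**Interpretation.** A downward nuclear step indicates hyperpolarization, though only semiquantitatively. If only the mitochondrial and whole-cell curves step down, the plate signal gives no grounds for claiming extra polarization. The potential may already be almost maximal even though ATP is being made.

**If you need a magnitude.** Switch to calibrated imaging with 7.5 nM TMRM and a bis-oxonol indicator. Obtaining millivolts also takes a kinetic model and measurements of mitochondrial volume fraction and dye binding.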